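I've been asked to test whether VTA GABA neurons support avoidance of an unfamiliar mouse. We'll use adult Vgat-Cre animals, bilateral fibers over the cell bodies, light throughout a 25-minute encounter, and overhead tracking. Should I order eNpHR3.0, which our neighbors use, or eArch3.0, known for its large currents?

I need the last minute of treatment to work like the first, and responses often wear down with exposure. A social stress test that makes people ruminate once can fail to do so next time, possibly through familiarity. If my neurons also become less responsive, I'll be tracking barely inhibited mice and could miss a real role in avoidance.

Current size can't tell me which opsin endures. The relevant fact, still unexplained, is that eArch3.0 can weaken within a minute in these cells, while eNpHR3.0 can work for 30. I'll order eNpHR3.0, allow four weeks for expression, and use about 10 mW at 561 nm. Experience elsewhere is mixed, so I'll first run 25-minute optrode pilots and compare early with late suppression in matched behavioral states.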